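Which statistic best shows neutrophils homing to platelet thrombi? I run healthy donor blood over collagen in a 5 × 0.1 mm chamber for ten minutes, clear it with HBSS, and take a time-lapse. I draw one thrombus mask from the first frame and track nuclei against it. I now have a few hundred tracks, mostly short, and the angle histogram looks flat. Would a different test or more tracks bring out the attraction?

Neutrophil tracks point upstream around thrombi while whole blood is flowing and the thrombi are still growing. After a change to buffer, healthy cells slow down and lose that preference. Your flat histogram may therefore be accurate, and neither more tracks nor another test will recover behavior that ended before filming.

You need new movies with the HBSS step removed. Adding calcium and magnesium will not rescue it, standing blood has the same problem, and you cannot assume platelet-poor plasma will work.

Coat with fibrillar collagen at 0.2 mg/mL. Take hirudinated blood less than three hours old and stain it in the tube with 1 µM DiOC6 and 2 µg/mL Hoechst. Aim for a wall shear rate of 100 s⁻¹. Flow equals shear rate times width times height squared, divided by six, so your chamber needs 50 µL/min. Load 1.5 mL plus dead volume. Start filming at minute ten and continue to minute thirty, with blood entering at the same rate throughout.

Your single mask will have to become a series, because the thrombi will expand. Use the tracks and their speed distribution to set rolling cells aside. For the remainder, calculate speed, step angles relative to flow, and the distance from each cell center to the nearest thrombus edge at that time.

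For the test you asked about, simulate one random track per real track, matching length and speed and placing its start randomly in the same field. Compare real and simulated distances donor by donor. Most healthy donors should show closer real tracks, along with an excess of upstream steps. If they do not, inspect blood delivery, shear and thrombus growth.

Your current protocol makes a useful negative control. The evidence on washout is thin, so run both versions on the same blood to see how large the slowing is. Loss of an attractant plume is the likely cause, but the attractant remains unidentified.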